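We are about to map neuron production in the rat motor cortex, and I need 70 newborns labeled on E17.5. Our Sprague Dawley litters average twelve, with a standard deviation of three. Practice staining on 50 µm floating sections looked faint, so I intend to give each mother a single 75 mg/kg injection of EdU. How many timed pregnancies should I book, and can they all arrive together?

Book seven confirmed pregnancies in stages, but inject 25 mg/kg. Above about that dose, EdU can reduce the number of pups born, so at 75 you could not rely on twelve per mother. Do not count on the late injection to protect them. Doses of 10 to 25 mg/kg label neurons well with little effect on litters.

Tackle the faint signal at the bench. Freshly mix, in order, PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Apply this to permeabilized sections for 30 minutes, after any in situ hybridization.

With litters near normal, n mothers give about 95% assurance of at least 12n − 1.645 × 3 × √n pups. That comes to about 60 for six and 71 for seven.

Bring in two or three first, since the dose at which losses begin is only roughly known. Compare their live pups with your usual count, and look for label in the upper cortical layers. If pups are few but well labeled, move the remaining mothers toward 10 mg/kg.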